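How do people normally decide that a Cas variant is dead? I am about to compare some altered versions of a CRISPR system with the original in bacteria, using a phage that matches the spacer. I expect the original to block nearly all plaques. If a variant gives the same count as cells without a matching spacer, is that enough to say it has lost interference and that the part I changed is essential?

No. Give that variant a plasmid transformation test first. In E. coli type I-E, a weakened variant can offer no protection against plaques and still reduce transformation by a target plasmid about tenfold. This happens even though the intact system has a much bigger effect on phage than on plasmids. The gap is established for a cas6e deletion with induced cas genes and a plasmid-borne guide against M13. In other setups, assume that a negative plaque result leaves the question open.

1. Make an empty vector, a derivative containing your protospacer with a functional PAM, and an escape derivative with a single protospacer mutation that abolishes targeting. Choose a backbone compatible with any guide plasmid.

2. If you altered the processing nuclease, provide guides that do not depend on it. Ending the guide transcript with a terminator works.

3. Induce the cas genes in both variant and original, and only then make the cells competent. With IPTG- and arabinose-responsive promoters, 1 mM of each is a starting point.

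4. Electroporate each strain with 10 ng of each plasmid in separate reactions, and select for the incoming plasmid. Correct the counts for dilution and the fraction plated, then divide by 0.01 to get colonies per microgram.

5. Do at least three repeats, and compare the three plasmids within each strain.

The escape plasmid is what makes the result convincing. It enters the same batch of cells and carries almost the same insert, so it rules out poor competence and nonspecific insert effects.

Your original strain should restrict the target, by roughly 100-fold in E. coli type I-E, and escape should transform like empty. If either control fails, look at induction and your DNA preps.

Once the controls work, describe a variant with no drop as having no detectable interference under your conditions, and report one with a target-only drop as still active.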